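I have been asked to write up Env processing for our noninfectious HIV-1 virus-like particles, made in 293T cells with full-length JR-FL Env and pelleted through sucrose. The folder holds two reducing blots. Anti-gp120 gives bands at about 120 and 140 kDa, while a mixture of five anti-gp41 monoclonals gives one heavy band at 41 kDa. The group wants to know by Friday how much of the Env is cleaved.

The free gp41 tells me that some is cleaved. I cannot go further and call both large bands gp120, because even a mixture of antibodies can stain gp41 heavily while missing gp160, and gp160 can migrate at 140 kDa. I would be overstating cleavage by the whole share of the upper band, so I will label it putative precursor.

My priority is a parallel blot with 2F5, against the membrane-proximal external region, at 2 µg/ml. I will confirm the epitope in our construct and include known gp160 and Env-free particles. Specific staining of the upper band without the lower supports precursor, however faint. A blank counts only if a comparable amount of control gp160 shows up.

For support, complete PNGase F digestion should leave anti-gp120 products near 60 and 90 kDa if precursor is present, and the lectin GNA should favor the upper band. These checks matter because evidence for the antibody blind spot is narrow.

If they agree, I will report a mixture, estimating cleavage as lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals.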